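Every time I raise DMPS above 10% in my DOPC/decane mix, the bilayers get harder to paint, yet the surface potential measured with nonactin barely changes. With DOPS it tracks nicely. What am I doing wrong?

Your technique is probably fine. DMPS melts near 35 °C and dissolves poorly in decane, so the excess likely aggregates, hindering painting without reaching the bilayer. DOPS stays fluid at room temperature.

1. Spin the mix in a glass tube. Haze or a pellet supports poor solubility.
2. If you only need the charge, use DOPS or diphytanoyl PS.
3. If you need DMPS, deliver it from water, since chloroform premixing or warming may not keep it dissolved. Suspend the lipids at 30 mM total and vacuum dry 5 µL over the aperture for an hour. Fill the cup, press on its top to push buffer through the plug, fill the other chamber, and reseal with a brush dipped in plain decane. This works for DPPS but needs checking for DMPS, so compare nonactin potentials with DOPS and DOPC controls made the same way.
4. Include 0.1 mM EDTA, since trace divalent ions cluster PS and mask its charge.

If the potential still plateaus, fold bilayers from monolayers, which avoids the decane reservoir, and recheck with nonactin.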